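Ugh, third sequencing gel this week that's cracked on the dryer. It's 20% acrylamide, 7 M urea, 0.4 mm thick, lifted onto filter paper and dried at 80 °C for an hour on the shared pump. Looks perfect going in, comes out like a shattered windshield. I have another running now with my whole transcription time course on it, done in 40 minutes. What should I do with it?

Don't dry this one. Assuming it's 32P, expose it wet. Take off one plate, leave the gel on the other, cover it smoothly with plastic wrap and put a phosphor screen against it. If the plate won't fit the cassette, lift the gel onto old X-ray film and wrap that. Keep the screen dry, and scan after one to three hours.

If you need overnight or longer, expose it frozen to film with an intensifying screen at -80 °C, which stops short RNAs from diffusing. Get the phosphor scan first, since thawing can damage the gel.

Gels at 20% crack easily, most often because the vacuum dips or is released before they are fully dry, and a shared pump makes that likely. If you ever need to dry one, try a blank first. Soak it for 20 to 30 minutes in 10% acetic acid, 20% methanol and 3 to 5% glycerol, then dry at 65 °C for about two hours with the pump to yourself and the trap emptied. Let it cool under vacuum. Soaking can wash out very short products, so for time courses I'd simply keep exposing them wet.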